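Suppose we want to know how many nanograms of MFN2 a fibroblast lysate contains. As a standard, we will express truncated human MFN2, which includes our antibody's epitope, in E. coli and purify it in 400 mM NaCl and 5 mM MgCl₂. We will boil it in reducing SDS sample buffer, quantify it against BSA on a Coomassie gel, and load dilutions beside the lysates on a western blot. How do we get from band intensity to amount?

Each band's signal comes from antibody binding to unfolded chains, so within the linear range, background-corrected signal = k × moles loaded. MFN2 prepared this way retains bacterial nucleotide and is largely dimeric, which matters when an assay needs empty monomer. Here, boiling in SDS releases the nucleotide and separates the dimers, so neither enters the equation. Convert the standard's Coomassie mass to moles, fit k from the dilutions, divide each lysate signal by k, and convert to nanograms using the full-length molecular mass. Purify the standard in the planned buffers.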